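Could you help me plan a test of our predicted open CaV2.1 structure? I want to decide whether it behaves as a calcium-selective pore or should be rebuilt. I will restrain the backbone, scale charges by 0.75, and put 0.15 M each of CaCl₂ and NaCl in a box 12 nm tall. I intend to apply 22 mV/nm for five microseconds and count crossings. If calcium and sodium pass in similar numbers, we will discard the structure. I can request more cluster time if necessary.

Request the time, because this test risks discarding a good structure. Your field corresponds to about 200 mV. At that voltage, a charge-scaled CaV1 model passes calcium and sodium about equally, although it favors calcium by tens to one at 100 mV. The stronger field perhaps undermines the block that calcium imposes on sodium. CaV2.1 may have a different threshold, so find out how your model responds before judging it.

1. Calculate effective voltage as scaling factor × input field × box height. Your setting gives 0.75 × 22 × 12 = 198 mV. Use 11 mV/nm, or 99 mV, for the main runs.

2. Keep a set at 22 mV/nm with identical salts and restraints. Checking it against another high voltage would tell you little, since both might have lost the preference. Linear single-salt current–voltage curves would not validate it either.

3. Budget tens of microseconds at the lower field, divided among independent replicas. If your pore resembles the CaV1 model, expect a few calcium crossings per microsecond and about one sodium crossing every ten. Five microseconds could easily contain no sodium event.

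4. Discard equilibration, count complete passages, and calculate Ca²⁺:Na⁺ at each voltage. For roughly independent events, obtain an exact binomial interval for the calcium share p and convert its limits using p/(1 − p). Extend the runs if the intervals cannot separate a strong preference from none.

5. Use the higher field for further work only if the two ratios agree within narrow intervals. If the lower field is clearly more selective, report its ratio with the voltage, as likely to understate the physiological preference. Even 100 mV may sacrifice some selectivity.

Base the verdict on the 99 mV runs, and keep the structure if their interval shows a clear calcium preference, even if the 198 mV counts come out level.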